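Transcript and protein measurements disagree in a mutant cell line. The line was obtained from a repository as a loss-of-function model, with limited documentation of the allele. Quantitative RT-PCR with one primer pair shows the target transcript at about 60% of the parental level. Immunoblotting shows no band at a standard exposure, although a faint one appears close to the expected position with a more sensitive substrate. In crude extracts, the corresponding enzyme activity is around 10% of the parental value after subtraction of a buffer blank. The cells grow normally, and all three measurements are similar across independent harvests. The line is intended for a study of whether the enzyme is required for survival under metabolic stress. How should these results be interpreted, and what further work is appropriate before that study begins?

The line is best treated as a hypomorph until shown otherwise. The likeliest explanation is a missense change or small in-frame deletion that destabilizes the protein, or leaky splicing that leaves a little functional enzyme. A frameshift bypassed by exon skipping or downstream initiation could look similar. A true null remains possible if the faint band is a cross-reaction and the activity comes from another enzyme.

The measurements do not really conflict. One primer pair shows only that part of the transcript is present, and a buffer blank does not account for background activity in the extract. Normal growth says little about requirement under stress.

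Three checks should resolve this:

- Define the allele. Sequence the locus and full coding cDNA, looking for altered splicing and any wild-type copy. Wild-type reads could indicate a mixed culture, which would need single-cell cloning. Confirm that the line matches its parent, using STR profiling if it is human.
- Test whether the band and activity come from the target. Treat mutant and parental cells with two independent siRNAs and measure both after 72 to 96 hours, confirming knockdown. This is the most direct discriminator: loss of both signals in the mutant indicates residual enzyme, whereas persistence despite effective depletion in the parent suggests background.
- Quantify what remains. Blot against parental lysate diluted from 50% to about 1%. Assay activity within the linear range, with no-substrate and heat-inactivated controls, plus a selective inhibitor if available.

If functional enzyme remains, survival under stress would not show that it is dispensable, since 10% activity can sustain substantial flux. In that case, delete an essential catalytic region with CRISPR and study two or three independent clones, or use inducible depletion if knockouts are not viable. If the allele is disruptive and both signals prove to be background, the existing line is suitable.

In either case, include rescue with wild-type and catalytically inactive enzyme, and remeasure activity under the intended stress, which may induce the residual enzyme or a paralogue.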